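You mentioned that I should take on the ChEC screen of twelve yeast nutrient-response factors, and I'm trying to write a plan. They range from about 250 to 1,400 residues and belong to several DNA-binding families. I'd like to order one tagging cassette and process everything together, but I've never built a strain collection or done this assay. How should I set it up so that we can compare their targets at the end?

Use one C-terminal cassette, but pilot it on two or three factors before building all twelve. Choose the established 3xFLAG-MNase cassette and keep its whole linker, about 33 residues including the epitope. A short join suits some proteins, but may leave MNase unable to reach DNA when another domain holds the terminus away. Check each factor's domains first, and tag the N terminus if the C terminus is functionally important or gets cleaved off.

Tag the native loci in one background, ideally prototrophic for nutrient work. Keep two clones each, verified by junction sequencing, blot and growth where the factor is needed. Check calcium-dependent cutting too, since a healthy, intact fusion can still fail to cut. Include a free nuclear MNase strain and a positive control such as Reb1.

Many nutrient factors only bind when activated, so assay each in a shared reference medium and its inducing condition, with free MNase in both. Harvest 50 ml at an OD600 near 0.6, wash quickly, permeabilise with 0.1% digitonin, and add 2 mM calcium at 30°C. Try 30 seconds, 1, 2, 5 and 15 minutes for each factor, then choose light digestion, because abundance changes the cutting rate. Abundant factors usually need under a minute, and longer raises background.

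Collect three replicates at about five million read pairs each. Process six to eight samples at once, spreading each factor's replicates across days.

Finally, score the same promoter windows against matched free MNase, and compare target ranks and motifs, since raw peak heights aren't comparable between factors. If one shows nothing, revisit its condition and try tagging the other end before concluding that it has no targets.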